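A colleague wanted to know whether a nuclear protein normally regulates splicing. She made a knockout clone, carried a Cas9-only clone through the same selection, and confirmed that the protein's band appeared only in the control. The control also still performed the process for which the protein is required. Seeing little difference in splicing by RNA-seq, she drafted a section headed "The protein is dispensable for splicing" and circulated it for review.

Most people would first add replicates or sequence more deeply to firm up this negative result. That would sharpen the comparison between these clones while leaving its main assumption untested, namely that the control contains a normal amount of protein. Selected controls can make far less than parental cells and still retain both a band and function. With a third of the normal amount, a linear effect shrinks to a third, and an effect with a higher threshold disappears.

The most important revision is therefore a quantitative blot. She should culture the parent, several control clones and the knockout side by side, inducing them together if needed. All belong on one membrane with a parental lysate dilution series, a loading marker and, where relevant, an induction marker.

She should then repeat the splicing measurement with controls near the parental level and with the parent itself. A weak control may reveal highly sensitive targets at comparable read depth, but cannot exclude others. Each event should be scored as spliced/(spliced + unspliced), so that transcript abundance is not mistaken for splicing. Several established targets need confirmation by RT-PCR or qPCR, because one response cannot vouch for every unchanged event.

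Next, she should restore the protein in the knockout at increasing doses up to the parental amount. If the parent splices differently from both clones, this distinguishes dosage from unrelated clonal changes. Acute depletion in the parent, or a minigene with titrated protein, addresses adaptation during selection.

Reduced expression in controls is known from just one line and has not been shown to explain a missing splicing effect. Compensation is also plausible, so both need testing. Meanwhile, her draft should say that the clones did not differ detectably and that a role at normal levels remains open. A parental-level control, responsive known targets and agreement from acute depletion would support little influence under her conditions.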